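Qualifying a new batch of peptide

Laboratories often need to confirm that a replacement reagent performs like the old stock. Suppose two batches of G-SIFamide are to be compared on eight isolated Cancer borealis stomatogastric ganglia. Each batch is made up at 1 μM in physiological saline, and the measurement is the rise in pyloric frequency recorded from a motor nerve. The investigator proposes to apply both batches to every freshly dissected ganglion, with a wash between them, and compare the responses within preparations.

Reusing a ganglion is misleading when the first treatment changes its response to the next. G-SIFamide does this when applied at 1 μM in hemolymph or at 10 μM in saline. One such exposure suppresses gastric mill activation for hours, although pyloric acceleration persists, and gastric mill comparisons then require separate ganglia.

Here, both applications are 1 μM in saline, which produces no detectable desensitization. The proposed paired design is therefore appropriate, and it removes much of the variation between animals. Proceed as follows.

1. Desheath the ganglion, cut the descending inputs, and allow 30 minutes for activity to settle.
2. Randomly choose four preparations to receive the old batch first. Give the other four the new batch first, so that gradual drift favors neither.
3. Surround the ganglion with a 300–500 μL petroleum jelly well and record a 15-minute saline baseline. Monitor temperature, since standing solution can warm by a few degrees and alter pyloric frequency.
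4. Introduce the first batch with three exchanges of the well, and record for 15 minutes. Handle baseline and peptide solutions identically.
5. Superfuse saline for 60–90 minutes and confirm that frequency has settled near its starting value.
6. Take a new baseline, then apply the other batch in the same way.
7. Measure frequency over the same window in each incubation. Subtract the preceding baseline from each peptide value.
8. For each ganglion, subtract the old batch's response from the new batch's response. Report the mean difference with its 95% confidence interval, mean ± t × SD/√n, where SD is the standard deviation of the differences, n is 8, and t is 2.365.

Accept the replacement for this assay if the whole interval lies within a tolerance chosen beforehand. Gastric mill rhythms should be uncommon with either batch, as is normal at this concentration in saline.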